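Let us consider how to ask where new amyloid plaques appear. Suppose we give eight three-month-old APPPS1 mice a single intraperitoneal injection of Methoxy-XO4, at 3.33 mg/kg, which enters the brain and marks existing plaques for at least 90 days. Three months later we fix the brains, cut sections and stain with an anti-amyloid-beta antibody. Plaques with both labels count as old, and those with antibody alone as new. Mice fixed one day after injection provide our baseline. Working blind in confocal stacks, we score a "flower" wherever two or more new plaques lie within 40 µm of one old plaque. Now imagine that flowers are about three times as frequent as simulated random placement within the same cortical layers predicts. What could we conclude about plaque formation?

If the clustering proved misleading despite good controls, the fault would probably lie in the three months that the one-day baseline cannot examine. Retained Methoxy-XO4 might alter deposition around labelled plaques. To create a threefold excess, however, a single small dose would have to promote nucleation tens of micrometres away long after free dye had cleared. The remaining dye is bound within existing fibrils, and related amyloid-binding compounds tend, if anything, to inhibit aggregation. This explanation is unlikely.

Alternatively, apparently new plaques could be old deposits that missed the dye, or lobes of one growing plaque. The baseline measures incomplete labelling, and the dye persists for about the required interval. Confocal stacks allow separate deposits to be distinguished from connected lobes, so misclassification would have to be frequent and systematic to explain the whole excess.

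Provided that antibody-only satellites are rare at baseline, the supported conclusion is that new plaques form preferentially near existing ones in these mice, beyond what cortical layering predicts. This fits local seeding or a locally favourable environment, although it does not distinguish between them. Later fusion of such clusters could contribute to plaque growth, but demonstrating that would require following individual plaques over time.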